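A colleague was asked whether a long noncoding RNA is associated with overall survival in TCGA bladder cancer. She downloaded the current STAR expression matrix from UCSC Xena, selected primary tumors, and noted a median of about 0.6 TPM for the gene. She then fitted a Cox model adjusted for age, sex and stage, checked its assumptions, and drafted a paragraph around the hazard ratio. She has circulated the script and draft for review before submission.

Repeat the analysis on a separately processed quantification of the same patients, and publish both estimates. At 0.6 TPM there are few reads, and annotation and read assignment may contribute as much variation as the tumors do. Standard pipelines can correlate at only about 0.4 for such a gene, enough to change a survival conclusion in either direction. Her model checks would not reveal this, and a different log transformation would preserve the same patient order.

1. Record STAR as primary, since it was chosen before she saw outcomes.
2. Download Xena's legacy RSEM matrix and verify its provenance. Another portal's file could simply be the STAR data again. RSEM comes as log2(normalized count + 1) and STAR as log2(TPM + 1), so neither needs logging.
3. Match primary tumors by patient, and by aliquot where possible. Retain patients with both values and complete model data.
4. Compute Spearman and Pearson correlations and the proportion falling on the same side of both medians. Chance yields about 50%. Poor agreement means one source cannot stand in for the other.
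5. Within this set, convert each source to z = (x − mean)/SD, because their log units are not comparable.
6. Fit the continuous Cox model twice with identical patients and covariates. If a covariate violates proportional hazards, stratify on it in both.
7. Present both hazard ratios per SD with intervals, agreement statistics, pipelines and releases.

Similar direction and size would justify "robust to the processing tested." Otherwise she should retain the STAR estimate and call it processing-sensitive, whichever source is significant. One significant and one nonsignificant result do not establish a statistical difference.

Evidence on how often this happens is limited, so her own agreement figures matter most. They cannot show which source is right or exclude specimen differences. Replication needs new patients, and any microarray cohort must have a probe for this RNA.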